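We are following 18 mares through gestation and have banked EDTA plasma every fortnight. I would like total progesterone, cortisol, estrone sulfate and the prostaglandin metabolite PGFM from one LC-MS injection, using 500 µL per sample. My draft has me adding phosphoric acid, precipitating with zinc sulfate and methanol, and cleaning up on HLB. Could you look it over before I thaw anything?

Replace the acid with a short proteinase K digestion. Hormones bound to plasma proteins can follow them into the pellet, and digestion improves recovery, probably by releasing them first. Phosphoric acid is meant to do that job but can lower recovery instead.

Mix each sample with internal standards for 5 minutes at 4 °C. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake hard for 15 minutes at 37 °C. Follow with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C.

Combine 750 µL of supernatant with 450 µL of water to reach about 25% methanol. Load onto 20 mg of conditioned HLB, wash with water and then 5% acetonitrile, and elute with acetonitrile, using 1 mL each.

The evidence is limited and horse plasma may behave differently, so first compare native hormone yields with and without enzyme in early and late gestation pools.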